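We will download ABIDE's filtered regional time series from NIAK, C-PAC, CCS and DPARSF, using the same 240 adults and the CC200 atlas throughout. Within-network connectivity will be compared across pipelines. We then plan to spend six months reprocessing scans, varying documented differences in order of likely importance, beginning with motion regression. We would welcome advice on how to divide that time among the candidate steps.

Differences between participants would be the usual objection, but every pipeline here receives the same people.

My concern is that the candidate list comes from descriptions of someone else's work. A step that is described but absent from the data never reaches such a list, so its effect gets credited to something that does. Here the description is "filtered". Missing filtering should slightly blur NIAK's networks, and you could spend months seeking that part of the gap in motion regression.

In ABIDE, NIAK's filtered series equal its unfiltered ones, for reasons unknown, whereas the other three really are band-passed. Put verification first on the schedule. Download both variants from each pipeline and compute each subject's maximum absolute difference, where zero means that the option changed nothing. Inspect spectra, using each site's repetition time, for strong attenuation above 0.1 Hz. Then apply one 0.01–0.1 Hz filter to all the unfiltered series, and compare within-subject gaps in Fisher z before and after matching. Divide the six months according to what survives, varying one step at a time.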